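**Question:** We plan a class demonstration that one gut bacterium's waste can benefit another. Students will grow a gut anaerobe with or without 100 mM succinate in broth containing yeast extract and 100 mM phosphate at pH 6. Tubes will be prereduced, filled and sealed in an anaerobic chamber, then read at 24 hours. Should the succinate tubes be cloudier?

**Best answer:** Oxygen is the usual classroom worry, but your chamber and sealed tubes cover that. Look instead at the concentrated ingredient you never vary. Background components that abundant can reshape the response they were meant to support. In mass spectrometry, for instance, the buffer's ions can open up a floppy protein by screening attractions between its charged regions.

Your background is phosphate, and those tubes may well be clearer, teaching students that succinate is harmful. In at least one gut anaerobe, 100 mM phosphate is harmless alone yet turns succinate's slight benefit into roughly three-quarters less turbidity. Ionic strength is a possible reason.

Before class, grow your strain with and without succinate at 0, 10, 50 and 100 mM phosphate, all starting at pH 6. Compare each succinate culture with its own buffer control and measure final pH. Use the weakest buffer that holds pH, after checking that neighbouring levels agree.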